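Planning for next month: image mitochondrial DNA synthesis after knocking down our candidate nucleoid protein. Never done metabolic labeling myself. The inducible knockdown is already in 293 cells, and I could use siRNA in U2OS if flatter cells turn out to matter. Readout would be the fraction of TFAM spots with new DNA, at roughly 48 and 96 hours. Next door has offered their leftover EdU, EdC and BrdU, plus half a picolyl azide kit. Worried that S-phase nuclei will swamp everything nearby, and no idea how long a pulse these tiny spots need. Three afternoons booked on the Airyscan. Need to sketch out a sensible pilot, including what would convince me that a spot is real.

I'll pilot EdU with the picolyl azide kit and fresh ascorbate. I'll skip EdC, which offers no clear advantage and labels adenoviral DNA poorly in 293 cells, though that may not extend to mitochondrial DNA. BrdU is my fallback because denaturation can compromise TFAM staining. I'll compare 293 cells on poly-D-lysine with U2OS, switching only if the 293 nucleoids are too crowded or label poorly.

Afternoon one tests 10 µM EdU for 1, 2 and 4 hours, plus no EdU. I'll fix in 4% formaldehyde, permeabilize, click, then stain TFAM and TOM20. I want the shortest pulse giving clear spots while leaving most nucleoids unlabeled. If it's faint, I'll try 20 µM and a second fresh click.

S-phase nuclei will be glaring, so I'll score cells with unlabeled nuclei away from bright neighbors, accepting that my result covers cells outside S phase.

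Afternoon two tests specificity. Real spots should overlap TFAM inside mitochondria, exceed the no-EdU background and largely vanish with ddC, starting around 100 µM from four hours before the pulse. Shifting the EdU channel along the mitochondria estimates chance overlap.

Afternoon three compares 48 and 96 hour knockdowns, staggered to finish together, with inducer-treated controls, about 20 cells each and a parallel blot. I'll also record nucleoids per cell and check anti-DNA staining, because losing or clustering TFAM spots would change my fraction even with unchanged synthesis.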